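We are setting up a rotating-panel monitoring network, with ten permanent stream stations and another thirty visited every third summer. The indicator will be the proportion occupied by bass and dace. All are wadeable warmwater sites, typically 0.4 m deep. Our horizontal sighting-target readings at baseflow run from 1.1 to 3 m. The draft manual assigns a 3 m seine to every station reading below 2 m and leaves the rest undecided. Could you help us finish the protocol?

Lower that cutoff to 1 m and make snorkeling the default above it. Your draft assumes that netting escapes the cost of haze, but seine detection also declines with clarity. Snorkeling can still come out ahead near 1 m, and it benefits from depths like yours, whereas seining does not. For these fishes, expect it often to produce double or triple the detections.

Specify stations 100 to 200 m long, searched upstream in good daylight at about 2 m per minute by one or two observers, depending on width. Require two or more visits in every summer that a station is sampled, with readings of clarity, depth, velocity and temperature.

Use the permanent stations for calibration by swimming first and netting second. This matters because the evidence is limited to a few species and small seines. In your occupancy model, let detection depend on species, method, those readings and depth squared, with species, clarity and depth effects varying by method.

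Keep capture gear for days below 1 m, very shallow stations and voucher specimens. Reassess if you add darters, for which the advantage may disappear.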